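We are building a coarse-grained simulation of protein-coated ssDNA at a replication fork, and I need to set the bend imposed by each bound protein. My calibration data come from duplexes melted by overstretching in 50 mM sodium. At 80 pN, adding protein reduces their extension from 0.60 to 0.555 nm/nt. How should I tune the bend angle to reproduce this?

Hold off on tuning, because that drop may involve no bending. Your melted duplex probably retains its slack complement, and a protein coupling the strands would split the tension between them. Bare ssDNA extends about 0.60 nm/nt at 80 pN and 0.55 at 40 pN, so load sharing could explain your whole signal.

Test that inference by anchoring one strand at both ends, digesting the other, and repeating at matched force, buffer and occupancy. Then calibrate your angle against that single strand across several forces. Otherwise, your simulated forks could be far too compact.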